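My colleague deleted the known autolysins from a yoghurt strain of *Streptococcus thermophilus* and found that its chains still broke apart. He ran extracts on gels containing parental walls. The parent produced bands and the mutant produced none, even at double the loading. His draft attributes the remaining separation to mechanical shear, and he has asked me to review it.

The draft's conclusion goes beyond these gels. A band appears only where wall material is lost, and a minor hydrolase may nick a well-connected network without releasing much of it.

The most useful change is to weaken the substrate within this yoghurt strain's own background. In *Enterococcus faecalis*, that means deleting *ponA*, *pbpF* and *pbpZ*. He will need to find which comparable mutations his organism tolerates and confirm that muropeptide monomers rise relative to oligomers. Borrowing another starter's walls could make detection worse.

He should collect the weakened cells near OD600 0.3, wash and autoclave them, and strip half with trichloroacetic acid. After rewashing, each portion goes into its own gel at about 0.2% weight/volume. Both are needed because some enzymes depend on wall polymers while others are hindered by them. He should renature for 72 hours before staining.

I would also request identically processed parental cells as a comparison, since the precedent is one enzyme and cross-linking is only the likely explanation. If everything stays blank, he can write "no activity detected", but shear remains unproven.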